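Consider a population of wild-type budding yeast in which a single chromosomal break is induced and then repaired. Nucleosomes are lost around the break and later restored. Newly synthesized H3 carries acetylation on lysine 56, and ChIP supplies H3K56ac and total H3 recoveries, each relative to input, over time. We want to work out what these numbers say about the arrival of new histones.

The ratio R = (H3K56ac IP/input)/(H3 IP/input) tracks the acetylated fraction, f. In a simple model, df/dt = d − kf, where d represents deposition and k removal. When k is large, f stays near d/k, which is small, so deposition barely moves R. Sirtuins apparently keep k large despite checkpoint activation.

Therefore, lower k with 25 mM nicotinamide, starting before reassembly. Sample tightly around repair, since the signal still decays afterward. Because k is unmeasured, test the prediction: R should rise briefly at the treated break, without a matching rise in untreated cells or at an uncut locus.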